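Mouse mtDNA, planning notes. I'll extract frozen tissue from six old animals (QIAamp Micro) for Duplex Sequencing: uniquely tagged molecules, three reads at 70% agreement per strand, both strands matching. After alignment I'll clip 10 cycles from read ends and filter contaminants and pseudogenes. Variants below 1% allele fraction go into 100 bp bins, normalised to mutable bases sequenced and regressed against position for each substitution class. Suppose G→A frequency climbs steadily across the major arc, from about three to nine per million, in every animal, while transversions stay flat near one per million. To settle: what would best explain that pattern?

Damage during extraction could mimic G→A mutations, but a lesion on one strand fails duplex consensus. End repair can copy lesions onto the partner strand, although clipping removes much of this. Residual errors would need to reach about six per million and track genome position, which is implausible when transversions remain near one per million. Nuclear pseudogenes are also a poor explanation: mtDNA outnumbers them by hundreds or more, and survivors of filtering would give recurrent spikes or blocks instead of a smooth ramp.

Replication does supply a positional clock. The parental heavy strand remains single-stranded until light-strand synthesis returns across it, for very roughly an hour near the control region and only briefly near the light-strand origin. Single-stranded cytosine deaminates at roughly 10⁻¹⁰ per second, over a hundred times faster than paired cytosine. That gives a few lesions per ten million cytosines per replication, so tens of replications could yield several mutations per million, far below saturation.

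The best explanation is therefore cytosine deamination on the displaced heavy strand during strand-asynchronous replication, read as G→A on the light-strand reference. Frequency should rise from the light-strand origin towards cytochrome b, following time spent single-stranded, although the gradient supports this chemistry without proving it.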